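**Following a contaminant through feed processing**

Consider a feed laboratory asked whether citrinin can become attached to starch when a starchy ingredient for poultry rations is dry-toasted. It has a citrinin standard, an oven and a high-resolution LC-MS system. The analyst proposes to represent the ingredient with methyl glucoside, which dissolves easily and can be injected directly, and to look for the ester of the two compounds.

This convenient model serves citrinin poorly. More citrinin disappears, but identifiable conjugates reach trace levels at most. The analyst should instead heat citrinin dried onto starch (140 °C, 60 minutes), then release small fragments with heat-stable α-amylase (95 °C, 30 minutes). Heated starch, dosed equally just before the enzyme, shows what digestion alone contributes. The search must extend beyond the ester to citrinin + sugar − H₂O − CO₂, whose protonated ions lie at m/z 369.154 and 531.207. When these occur chiefly in the co-heated material, they support attachment during dry heating.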